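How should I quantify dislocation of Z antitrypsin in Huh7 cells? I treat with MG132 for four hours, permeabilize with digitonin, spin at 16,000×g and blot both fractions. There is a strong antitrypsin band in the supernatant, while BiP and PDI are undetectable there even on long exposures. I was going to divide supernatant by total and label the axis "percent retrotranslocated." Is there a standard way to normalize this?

Fix the fraction before you normalize it. Your spin removes bulk ER but leaves small vesicles, and antitrypsin inside them appears in the supernatant without having crossed any membrane. BiP and PDI tell you the ER did not burst. They are poor reporters of ER-to-Golgi carriers because they largely stay behind. Your current ratio is therefore an upper bound on the free protein extracted.

Here is what I would run.

1. Incubate about two million cells in 100 µl of isotonic buffer with digitonin for 10 minutes on ice. Start at 0.01% and titrate for Huh7.
2. Spin for 10 minutes at 16,000×g and 4°C. Save the pellet (P16) and a sample of supernatant (S16).
3. Spin the rest for 30 minutes at 100,000×g and 4°C to obtain P100 and S100. This is the essential addition.
4. Blot all four fractions. S100 should have Hsp90 but no BiP, PDI or ERGIC-53, which is your vesicle marker.
5. Digest S16 and S100 with trypsin without detergent, beginning with 0.3 mg/ml for an hour at 4°C. Free protein should vanish and enclosed protein should survive. Include a Triton X-100 tube to prove it is digestible. Detergent-free immunodepletion, with an irrelevant antibody as control, gives a second opinion.
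6. Correct for cell equivalents and calculate S100 / (S100 + P100 + P16).

Vesicles can explain a little of the band or all of it. The evidence on this is qualitative and from one cell line, so compare your own S16 and S100.

The formula leaves out cytosolic aggregates and surface-bound protein, which you can look for in the pellets by protease protection and flotation. With MG132 present, you are measuring accumulation under inhibition. Label the axis "soluble cytosolic fraction," and reserve "retrotranslocated" until you have evidence of earlier ER entry, such as glycans added and then removed.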